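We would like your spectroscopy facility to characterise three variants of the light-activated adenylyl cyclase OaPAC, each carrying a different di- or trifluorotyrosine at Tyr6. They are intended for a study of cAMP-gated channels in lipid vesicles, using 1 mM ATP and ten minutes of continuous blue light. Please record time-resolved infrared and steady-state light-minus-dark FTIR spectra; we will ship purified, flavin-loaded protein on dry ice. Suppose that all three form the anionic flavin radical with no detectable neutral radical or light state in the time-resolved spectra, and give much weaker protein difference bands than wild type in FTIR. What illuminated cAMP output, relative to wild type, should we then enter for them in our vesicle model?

The tempting inference is that electron transfer occurs, proton transfer fails, and the cyclase never switches on. That is chemically plausible, since fluorination changes both the acidity and the redox potential of Tyr6. What matters for your model is whether an active enzyme could give the same spectra.

Gross damage in shipping is a poor explanation, because formation of the anionic radical suggests that flavin remains bound beside a working electron donor. A neutral radical that decays faster than it forms is harder to exclude, since it would never accumulate visibly. That alone, however, would not explain the missing light state.

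A low quantum yield would explain both. Time-resolved infrared follows a single excitation and could miss a productive branch of a few percent. Your experiment supplies ten minutes of repeated excitation, and a signalling state lasting seconds can accumulate even when each photon rarely produces it. Its occupancy depends on light intensity and dark recovery, and fluorination may change recovery differently in each variant.

Steady-state FTIR ought to help, and weak bands do argue against a full wild-type structural response under our illumination. But weaker bands are not absent bands. They could reflect a small activated population, a smaller motion that still activates catalysis, or an unproductive perturbation. Their amplitude in a concentrated infrared sample is not calibrated against turnover with 1 mM ATP. An inactive variant and a usefully active one could therefore look alike in both measurements, and even modest turnover could build up enough cAMP in a vesicle to open channels.

Enter no value from these spectra, including zero. Measure cAMP production for each variant beside wild type, with 1 mM ATP, ten minutes of your actual illumination and matched dark controls, and enter those individual ratios. Reduced output is likely, but I am confident that these spectra cannot establish its size or show that all three are inactive.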